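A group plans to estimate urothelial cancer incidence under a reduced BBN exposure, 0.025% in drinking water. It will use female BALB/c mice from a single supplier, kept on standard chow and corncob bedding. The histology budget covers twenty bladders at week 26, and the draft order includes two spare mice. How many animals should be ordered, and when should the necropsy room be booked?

Both numbers rest on an assumed course of disease, in which one organ is affected late and almost every animal reaches the end. Such a course belongs to a carcinogen and a host together. In a different host, tumors may grow sooner and elsewhere, removing the worst affected animals before anyone counts them.

Here the two spares and the late date suit the slow bladder disease of C57BL/6 females. With BALB/c females, the group risks having too few survivors and reading their clear bladders as evidence that the lower dose causes little cancer.

At 0.05% on chow, close to nine in ten evaluable BALB/c females develop carcinoma of the renal pelvis or ureter by 17–20 weeks, against at most one in five with bladder cancer. Upper tract cancer is the likeliest cause of their early deaths, which can approach a third of a group. The susceptibility is unexplained, and these rates cannot be assumed at half the dose.

The order should therefore follow a pilot at 0.025%, with weights recorded from the first month and necropsy near week 17. Section both renal pelves, the full ureters and the bladder, including those of early casualties. Then set the final date and divide twenty by the fraction expected to reach it. If that is two thirds, order thirty, and budget for thirty complete urinary tracts.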